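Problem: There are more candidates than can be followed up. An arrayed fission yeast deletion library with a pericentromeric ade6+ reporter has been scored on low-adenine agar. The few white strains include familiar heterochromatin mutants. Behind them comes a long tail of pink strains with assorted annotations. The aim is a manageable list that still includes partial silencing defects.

Rescore the entire array for growth without adenine, and let that alone decide the list. Assign each strain to one of four classes: strong growth, intermediate growth, slightly more than wild type, or the same as wild type. Keep the top two in full. Apply no colour filter, and add nothing merely because it is pink.

Both readouts perform similarly for severe defects. They differ in the middle of the range, where the share of known silencing genes can be around fourfold higher with growth. Simply tightening the colour threshold would sacrifice the partial defects.

For the assay, pin quadruplicates on adenine-free PMG containing any other necessary supplements. Include wild type, clr4Δ and sir2Δ, and incubate at 32°C until sir2Δ is distinguishable from wild type, usually about five days. A parallel plate with adenine identifies sick strains.

This advice has a narrow evidence base. Test it by calculating known genes divided by total strains for each class of each readout, extending the list until known genes stop appearing. Weak effects, such as those of SHREC mutants, may still escape.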